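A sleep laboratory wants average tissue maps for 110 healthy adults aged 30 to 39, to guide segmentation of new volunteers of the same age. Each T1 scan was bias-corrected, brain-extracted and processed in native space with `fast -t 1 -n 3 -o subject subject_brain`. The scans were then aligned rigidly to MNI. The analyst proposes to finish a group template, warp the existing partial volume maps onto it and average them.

FAST estimates each voxel's tissue fractions from intensities, neighboring voxels and any spatial priors supplied. After alignment, write person i's estimate as pᵢ = tᵢ + b + eᵢ, where tᵢ is the true fraction, b is error shared across people, and eᵢ is individual error. The group average is therefore mean(t) + b + mean(e). More scans shrink the last term but leave b intact.

This causes trouble when FAST is given standard MNI priors, even just for initialization. They contribute to b, and the averages then need rebuilding from prior-free segmentations. Here the command contains no `-a`, `-A` or `-P`, so no priors entered. The later rigid alignment changed only position and orientation. The analyst can use the existing maps and proceed as proposed.

1. Inspect the maps for ordinary shared errors, such as lesions classified as gray matter, since these would also survive averaging.
2. Keep the participants together, because they already form one ten-year band.
3. Scale the rigidly aligned scans to the same gray matter intensity and average them.
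4. Alternate nonlinear registration and averaging, from coarse to fine, until the root mean square change between templates flattens out.
5. Apply each person's complete transform to their native partial volume maps. For each tissue, calculate P(v) = Σpᵢ(v)/110 at every voxel v.
6. Register the three averages to each new volunteer. Pass them to FAST with `-A`, give the transform with `-a`, and set `-P` so that they contribute to the final classification as well as the start.

Routine validation still applies, as the evidence for such priors is modest. On held-out scans, compare automatic masks A with manual masks B using Dice, 2|A∩B|/(|A|+|B|), and signed volume differences, with prior-free and MNI-seeded baselines. Score the tissues separately, since gray matter may improve over the prior-free result while white does not.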